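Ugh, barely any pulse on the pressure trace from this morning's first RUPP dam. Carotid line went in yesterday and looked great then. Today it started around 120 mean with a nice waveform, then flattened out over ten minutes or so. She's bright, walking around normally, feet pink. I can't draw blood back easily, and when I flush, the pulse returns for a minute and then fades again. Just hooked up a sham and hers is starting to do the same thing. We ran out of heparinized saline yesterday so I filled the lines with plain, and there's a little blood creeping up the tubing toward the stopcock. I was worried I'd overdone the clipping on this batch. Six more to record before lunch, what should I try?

It's almost certainly clotting at the catheter tips, helped by plain saline and probably a small leak drawing blood in. Overtight clips wouldn't affect the sham or improve with flushing.

- Borrow heparin from the vet or a neighboring lab. Adding 1 ml of 1,000 U/ml stock to 49 ml of sterile saline gives 20 U/ml.
- Tighten the connections, replace any cracked stopcock and clear bubbles, which also damp the pulse. If blood still creeps with the stopcock closed to the rat, the leak is at the stopcock or on her side of it.
- Aspirate gently, discard any clot, then slowly flush 0.1 to 0.2 ml and refill with heparinized saline. Don't force it, because a carotid clot can reach the brain.
- Check and refill the other six now, clamping as you finish injecting.

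If a line stays damped, look for a kink at the neck and try another transducer. If you can't get heparin, run sterile saline from a syringe pump at about 0.5 ml/hour, checking that it doesn't raise the reading.

Rerecord both dams once they've settled, and use only stretches with a good pulse, leaving out the minute or so after each flush. The mean survives mild damping, but don't trust it from a flat trace.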